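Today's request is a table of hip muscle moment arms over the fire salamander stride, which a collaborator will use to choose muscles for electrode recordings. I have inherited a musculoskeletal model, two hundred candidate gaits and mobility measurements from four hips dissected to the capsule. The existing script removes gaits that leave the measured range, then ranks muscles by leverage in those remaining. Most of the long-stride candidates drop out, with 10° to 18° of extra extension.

I should restore the long strides provisionally and rank the muscles under both measured and widened limits. Moment arms change with posture, so deleting realistic extension could misdirect the electrodes. A walking salamander can extend roughly 20° farther than a few dissected hips suggest. Support for that number is slim, so my widening needs its own justification.

I will lay out each hip's endpoints and accompanying rotations, then check for thin sampling or low stopping torques near extension. For every excluded pose, I will compute arccos((trace(AᵀB) − 1)/2) between its rotation matrix A and the nearest measured one, B. Holding out each hip in turn will show how much real specimens overshoot their companions, though it cannot expose uniformly cautious testing. Gaits with similar overshoots stay. Those with colliding bones, separated joints or wildly implausible angles go.

If the rankings differ, my collaborator gets both, with the sensitive muscles marked. Above all, I want X-ray bone poses across a living stride, because calculating leverage at those poses would best settle the choice.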